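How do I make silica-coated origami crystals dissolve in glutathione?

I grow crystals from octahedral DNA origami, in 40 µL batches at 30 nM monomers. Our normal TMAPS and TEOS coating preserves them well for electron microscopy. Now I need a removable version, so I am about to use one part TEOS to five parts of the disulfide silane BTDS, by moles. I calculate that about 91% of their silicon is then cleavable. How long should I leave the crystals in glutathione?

The detail that matters is that TEOS shares the tube with BTDS. Your 91% describes the liquid you add, and the coating may be quite different. BTDS is bulky and slow, so TEOS probably builds a protective network with no disulfides before much BTDS is incorporated. I would expect your crystals to survive glutathione.

Drop TEOS completely and use a large dose of BTDS to offset its slow growth.

1. Dilute TMAPS 1:9 in methanol, add 0.75 µL to one batch, and shake for 30 minutes at 4°C.
2. Add about 1.9 µL of undiluted BTDS.
3. Warm stepwise to room temperature over about eight hours, then shake overnight.
4. Split the crystals. Give half fresh 10 mM glutathione for three hours and keep half in buffer, then wash both.
5. Transfer both to magnesium-free Tris-acetate-EDTA for at least three hours. Do the same with bare crystals and your normal TEOS-coated ones.
6. Examine all four by electron microscopy. The bare and reduced BTDS crystals should have disassembled, while the other two should be intact.

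If the unreduced BTDS crystals collapse, they were never adequately coated. Raise the dose and reaction time until they survive, and only then judge degradation.

Do not skip the magnesium removal. Glutathione can destroy the protection while leaving much of the silica behind, so reduced crystals may merely look paler until the EDTA takes their magnesium away.

The case against mixing rests on little evidence, the rate explanation has not been measured, and results elsewhere are mixed. Less TEOS or a longer reduction might behave differently. You can check by taking one batch of your blend through steps 4 to 6, but do not assume that it will be partly degradable.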